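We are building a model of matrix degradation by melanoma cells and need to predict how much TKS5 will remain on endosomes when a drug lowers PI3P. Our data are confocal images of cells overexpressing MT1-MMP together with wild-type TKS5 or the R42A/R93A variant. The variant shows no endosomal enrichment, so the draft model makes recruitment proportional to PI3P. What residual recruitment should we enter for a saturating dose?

The calibration rests on two substitutions that disable different interactions. R42A eliminates detectable phosphoinositide binding while largely sparing MT1-MMP association and recruitment. R93A leaves most lipid binding intact but eliminates association and recruitment.

Write endosomal enrichment above cytosol as E(L, P), where L and P indicate working lipid and partner interactions. Wild type reports E(1,1), and the double mutant reports E(0,0). Removing PI3P ideally produces E(0,1), which neither measurement determines. R42A approximates that missing state, giving:

Fraction remaining ≈ E(R42A) / E(wild type).

Expect most recruitment to survive, whereas your draft predicts none.

To obtain the ratio, first check both single mutants for lipid binding and MT1-MMP co-immunoprecipitation, as full-length proteins and isolated PX domains. Measure intensity in segmented endosomes with TKS5 and MT1-MMP expression matched. Then check the prediction by imaging wild type through 15 minutes of 6 µM SAR405, a VPS34 inhibitor, since lipid strips can miss residual bilayer binding.

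The evidence comes mainly from cancer cells overexpressing MT1-MMP, so remeasure the ratio before modelling endogenous levels.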